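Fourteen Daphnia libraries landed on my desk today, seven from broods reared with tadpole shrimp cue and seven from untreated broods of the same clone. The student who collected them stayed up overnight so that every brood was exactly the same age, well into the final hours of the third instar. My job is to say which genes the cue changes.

First I'll place each brood in its molt cycle using kkv and nvd1, both high in premolt. Perfect timing can still leave sub-stages that dominate expression, and if they fall unevenly, a simple contrast would credit them to the cue.

I'll see which expression clusters follow those markers, then compare only inside clusters with replicated cue and control broods. For leftover drift, my phase score will be the two markers' leading principal component, using variance-stabilized counts. Assuming the groups' scores overlap, a likelihood-ratio test will tell me whether adding treatment improves on `~ phase`.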